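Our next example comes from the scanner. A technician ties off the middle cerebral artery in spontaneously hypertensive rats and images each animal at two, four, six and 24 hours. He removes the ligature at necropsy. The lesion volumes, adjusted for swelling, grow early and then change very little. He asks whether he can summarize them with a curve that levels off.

First ask whether the artery reopened during life. Restoring flow at around six hours in these rats can push the next day's infarct roughly 50 percent past the permanent value, despite a plateau with earlier release. Not every laboratory finds that, so test it if you ever release late. His ligature, however, stayed tied until death. Those hours are simply scan times during one continuous occlusion, and no reopening could add injury. Go ahead and fit the saturating curve, allowing for repeated measurements on each rat.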